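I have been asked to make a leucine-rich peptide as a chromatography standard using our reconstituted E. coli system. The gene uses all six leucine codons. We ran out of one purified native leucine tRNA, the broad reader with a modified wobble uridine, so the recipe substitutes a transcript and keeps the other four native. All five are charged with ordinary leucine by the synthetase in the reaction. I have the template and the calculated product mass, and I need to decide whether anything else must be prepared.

My first thought is that native tRNAs can outcompete a weaker transcript at its own codons, even through a mismatch. That causes errors when synonymous codons are meant to encode different amino acids, and for such a job I would use transcripts throughout, with hyperaccurate ribosomes.

Here, however, all five carry leucine. Whichever one wins a leucine codon, the peptide is identical, so there is no reason to even out their strengths. I will run the recipe as written, purify the product and confirm its mass as usual.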